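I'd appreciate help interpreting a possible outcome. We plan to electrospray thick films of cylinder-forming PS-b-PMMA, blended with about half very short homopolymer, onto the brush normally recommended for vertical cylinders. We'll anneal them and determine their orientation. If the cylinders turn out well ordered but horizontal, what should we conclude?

You could conclude that the neat-copolymer rule mispredicts your film, as it can in such blends, but not that blending caused it. To test that, prepare neat and blended films with matching brush, thickness and coating method. Anneal them together until the neat one orders, probably hotter and longer, then image tops and cleaved edges. For that anneal, upright neat cylinders beside flat blend cylinders implicate blending, while two flat films implicate your surfaces or process. A random neat interior decides nothing. Commit to a brush once your blend stands vertically on it through its full depth.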